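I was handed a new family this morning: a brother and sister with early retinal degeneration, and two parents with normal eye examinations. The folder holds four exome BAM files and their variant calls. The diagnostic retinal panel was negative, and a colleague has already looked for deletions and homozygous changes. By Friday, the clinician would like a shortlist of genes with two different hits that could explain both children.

My instinct is to intersect the father's variants with the mother's by gene. But then the answer depends on both parents being called correctly, and a carrier can come out as homozygous reference next to a homopolymer. I would never see what I had lost.

So I'll begin with what the children have in common, taking any gene with at least two rare heterozygous coding or splice-region variants, retinal gene or otherwise. Then I'll tag each variant as paternal, maternal, both or neither. Pairs split between the parents go on top, and the "neither" cases stay.

For those, I need the family's reads on screen, however good the quality scores look. I'll compare alternate counts, depth, strands and neighboring indels. If a parent looks like the children, the allele was probably inherited. If coverage is thin, I don't know yet. If unrelated exomes look the same, I'll suspect noise.

This will leave extra pairs in cis to clear away, but I should be able to justify each removal. Whatever remains goes for Sanger sequencing in all four.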